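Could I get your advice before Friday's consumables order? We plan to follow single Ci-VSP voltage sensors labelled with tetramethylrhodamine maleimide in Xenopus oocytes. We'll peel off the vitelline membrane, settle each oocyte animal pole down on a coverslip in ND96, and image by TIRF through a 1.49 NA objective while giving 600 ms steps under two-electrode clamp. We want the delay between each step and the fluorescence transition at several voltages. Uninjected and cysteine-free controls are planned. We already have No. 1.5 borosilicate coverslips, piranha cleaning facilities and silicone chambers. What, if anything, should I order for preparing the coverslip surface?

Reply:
For imaging alone, piranha-cleaned glass would be attractive. Its background is low enough for single rhodamines, and the pigment of the animal pole helps screen yolk fluorescence. Microvilli will keep some sensors outside the evanescent field, but that mainly costs you molecules. Your planned controls address labelling of native cysteines. None of these calls for a purchase.

The harder question is whether the membrane you see receives the voltage you command. A peeled oocyte sticks tightly to very clean borosilicate, essentially the material of a patch pipette. Current charging that membrane must travel sideways through a thin film of ND96, across a contact hundreds of micrometres wide. Your electrodes could report a fast step for the whole cell while the imaged area lags behind.

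As a rough estimate, a contact of 300 micrometres radius over a 20 nanometre gap would charge with a time constant of about six milliseconds for flat membrane, and several times that with folding. A tighter gap could push it beyond a hundred. Microvilli may prop the space open enough to avoid this, so it remains a risk whose size I cannot predict. But with 600 ms steps you would still see convincing transitions, and any charging lag would be counted as sensor delay. Neither negative control would reveal it.

You therefore want a water-rich, conducting spacer thin enough for TIRF. Polylysine would pull the membrane closer, and a short PEG brush adds only a few nanometres. Agarose conducts nearly like the bath and has almost the same refractive index.

On Friday, order high-purity, low-melting agarose, and spin-coat it onto your cleaned coverslips, aiming for roughly 50 to 100 nanometres when hydrated. Before collecting single molecules, use a strongly expressing oocyte to compare ensemble fluorescence kinetics at the centre and edge of the contact, and record only where there is no added lag. I am fairly sure the access problem deserves this effort, though less sure your first coating will suffice.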